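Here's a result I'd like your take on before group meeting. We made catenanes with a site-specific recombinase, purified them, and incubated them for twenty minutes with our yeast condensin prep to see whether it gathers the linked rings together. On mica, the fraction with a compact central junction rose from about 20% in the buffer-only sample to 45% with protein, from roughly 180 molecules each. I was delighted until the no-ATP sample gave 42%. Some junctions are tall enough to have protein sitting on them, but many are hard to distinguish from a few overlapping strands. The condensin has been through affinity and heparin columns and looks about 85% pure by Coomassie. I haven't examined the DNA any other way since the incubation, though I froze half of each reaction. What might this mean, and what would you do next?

The rise from 20% exceeds counting noise, while 45% and 42% are indistinguishable. If your catenanes went in supercoiled, first rule out a nuclease or topoisomerase I in the prep, since neither needs ATP. Nicking alone can bunch a catenane's crossings, probably because right-handed interlinks favour a positive loop that negative supercoiling opposes. Supercoiled ones can look more open, since they lose most of their plectonemes on deposition. This applies to small right-handed catenanes deposited with magnesium, so check yours by imaging a deliberately nicked, protein-free sample.

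The other good candidate is ATP-independent binding at DNA crossings, which would fit the tall junctions, though stacked strands are tall too. Condensin can bind DNA without ATP, but at 85% purity a contaminant could be responsible.

Your frozen halves can separate these. Treat part of each with SDS and proteinase K, then run it beside the starting catenane and the nicked sample on agarose without ethidium, staining afterwards. Look for nicking, relaxation, linears and free rings. Clean up and reimage some too. If the junctions return to 20%, bound protein was responsible. If they persist and the bands have shifted, the DNA itself changed.

Next, gel filter the condensin and see whether the activity follows the complex, or test a mock purification from untagged cells. Repeat three times with blind scoring, measuring junction volume against bare crossings. Include unlinked circles to test whether linkage matters, and try less protein for less time, since saturated binding could hide an ATP effect.

For group meeting, I'd bring the gel and say that the prep increases compact junctions without added ATP, with condensin's role still to be established.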